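When does a count of labelled objects stop being a count of the objects?

In the mouse brain, the protein S100B marks nearly all recognisable astrocytes, a type of support cell, at the middle of the corpus callosum. Farther to the side many lack it, so counts there fall short.

In fetal mouse ovaries, bridges between germ cells acquire the protein TEX14 gradually. Staining for it misses many young bridges, making connections seem to multiply with age. Both labels cover only part of their population.

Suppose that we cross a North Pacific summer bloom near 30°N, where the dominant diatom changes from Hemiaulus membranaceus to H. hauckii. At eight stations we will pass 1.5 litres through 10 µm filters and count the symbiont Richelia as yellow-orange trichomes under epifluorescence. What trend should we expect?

Again a single signal is trusted across different populations, so a change in its coverage will look like a change in number.

| Part | Brain | Ovary | Bloom |
|---|---|---|---|
| Signal | S100B | TEX14 | Orange glow |
| Well covered | Midline cells | Older bridges | Richelia in H. membranaceus |
| Liable to be missed | Lateral cells | Young bridges | Richelia in H. hauckii |

Expect that counts may collapse as H. hauckii takes over, falsely suggesting that the symbiosis ends. In these blooms its Richelia can fluoresce only red and be invisible on filters, even with over 99% of hosts occupied. Unlike the tissue examples, this calls for a different preparation, because the filter itself interferes.

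- Keep filters for host numbers and for symbionts of H. membranaceus.
- At each station, count live, gently netted H. hauckii on glass, crush them slightly and disperse the contents.
- With optics passing red, score trichomes bearing a terminal heterocyst, whatever their colour.
- Multiply hosts per litre by prevalence and by mean heterocysts per positive host.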